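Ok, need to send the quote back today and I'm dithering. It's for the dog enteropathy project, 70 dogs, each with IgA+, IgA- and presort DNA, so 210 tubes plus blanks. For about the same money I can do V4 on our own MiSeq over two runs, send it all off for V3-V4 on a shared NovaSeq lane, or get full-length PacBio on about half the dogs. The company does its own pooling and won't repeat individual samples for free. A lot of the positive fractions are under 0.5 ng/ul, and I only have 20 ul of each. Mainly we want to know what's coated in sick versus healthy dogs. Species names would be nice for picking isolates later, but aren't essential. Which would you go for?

I'd go for V4 on your own MiSeq. The short amplicon suits weak DNA, and you control pooling and repeats, so the positive fractions won't be left short of reads. NovaSeq would suit uniformly good extracts, while PacBio costs you half your dogs.

1. Keep each dog's three fractions together, balancing sick and healthy dogs across plates and runs.
2. Try a few weak positives first, using 2 to 3 µl and about 30 cycles, then keep cycling consistent.
3. Include sort, extraction and PCR blanks, plus a diluted mock, on both runs.
4. Pool at equal molarity, aiming for roughly 50,000 reads each. Uneven depth between fractions can shift coating scores even after rarefying, so record each dog's raw log2(IgA+ reads / IgA- reads) to test as a covariate.

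Freeze some stool in glycerol if you can, and get species names later by sequencing the isolates.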